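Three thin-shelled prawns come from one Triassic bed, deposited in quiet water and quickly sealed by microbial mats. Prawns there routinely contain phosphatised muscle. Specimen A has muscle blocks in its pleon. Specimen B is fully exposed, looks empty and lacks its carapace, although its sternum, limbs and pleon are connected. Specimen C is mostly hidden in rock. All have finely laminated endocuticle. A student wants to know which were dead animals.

**1. What does the lamination establish?**

It settles nothing, and does not even make a carcass probable. Reading intact layers as a sign of death comes from thick-shelled lobsters, whereas prawns can leave the fine inner laminae in their moults. How frequently they do so remains uncertain, because little material has been examined.

**2. How should the student confirm that B is empty?**

She should inspect it in visible and 365 nm light, then collect emission spectra through a 410 nm long-pass filter at several spots, each about one square millimetre. After dividing each by its maximum, she should compare them with known muscle and cuticle from the bed. Every spot should match cuticle. Brightness is insufficient because both materials glow.

**3. How should each specimen be recorded, and why?**

A is a carcass because it contains muscle. B, if confirmed empty, is a moult because muscle is expected here. Its selective carapace loss adds confidence, since calm water and prompt sealing make loss from an exposed corpse unlikely. C is indeterminate because the rock could conceal muscle.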